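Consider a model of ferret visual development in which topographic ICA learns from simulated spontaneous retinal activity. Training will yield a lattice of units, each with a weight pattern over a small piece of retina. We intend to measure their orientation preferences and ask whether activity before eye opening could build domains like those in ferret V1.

Training rewards placing units with correlated energies at nearby lattice positions g. Each filter also acquires an orientation θ and a retinal center x. Nothing explicitly requires x to progress smoothly across the whole lattice, so clustering in θ(g) does not imply clustering in θ(x).

Indeed, with one natural image database, the standard model has the former and lacks the latter. For retinal activity, this needs checking.

It follows that we must plot θ(x). Estimate both quantities by Gabor fitting, omit normalized mean absolute errors exceeding 12.5%, and draw unsmoothed points colored cyclically.

Since orientation repeats every 180°, a suitable score is S = mean cos[2(θi − θj)] over retinal neighbors. Repeatedly permuting θ with x fixed gives its chance distribution.

Scatter and sparse sampling might depress S even with genuine domains. We therefore also score synthetic domains of ferret-like size and scatter at matching density. Real V1's score is not established, so a low S alone cannot falsify the model.

Hence, abstain unless the synthetic S clearly exceeds chance. Given that, compare spacing and pinwheels with ferret maps if the model's S is comparable, and decline to read the lattice as cortex if it is much smaller.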